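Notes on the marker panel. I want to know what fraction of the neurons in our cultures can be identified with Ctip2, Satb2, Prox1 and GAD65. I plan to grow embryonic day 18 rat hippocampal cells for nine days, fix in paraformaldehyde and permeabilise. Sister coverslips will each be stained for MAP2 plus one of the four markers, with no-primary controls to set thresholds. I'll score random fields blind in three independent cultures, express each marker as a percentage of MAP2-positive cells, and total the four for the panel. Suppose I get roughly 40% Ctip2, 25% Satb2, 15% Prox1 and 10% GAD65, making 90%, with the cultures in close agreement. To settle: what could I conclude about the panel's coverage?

I could conclude only that the panel identifies somewhere between about 40% and 90% of the neurons, and probably well under 90%.

Adding the percentages assumes that no neuron carries more than one marker, and these markers overlap. Ctip2 is expressed in CA1 pyramidal neurons, many of which also express Satb2, and in dentate granule cells, which express Prox1. Some interneurons can carry Ctip2 or Prox1 as well. With one marker per coverslip, a double-positive population enters the total twice, and I have no way to see it. If all the Satb2 and Prox1 cells were also Ctip2-positive, with GAD65 cells separate, the same data would mean only 50% coverage. Close agreement between cultures doesn't help, because each repeats the same double counting.

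The four individual percentages remain valid. To measure coverage, I'll stain one coverslip with all four antibodies, detected together in one channel with MAP2 in another, and count each neuron once as labelled or unlabelled. Pairwise co-stains, starting with Ctip2/Satb2 and Ctip2/Prox1, would show where the overlap lies.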